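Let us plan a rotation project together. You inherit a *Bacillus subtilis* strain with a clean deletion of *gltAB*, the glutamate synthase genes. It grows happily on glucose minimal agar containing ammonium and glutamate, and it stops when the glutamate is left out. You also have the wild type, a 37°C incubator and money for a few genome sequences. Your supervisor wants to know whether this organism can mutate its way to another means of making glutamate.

Your biggest decision is how much ammonium goes into the agar. Most of you would keep the usual recipe and drop the glutamate, and you could well see nothing. That recipe suits the native pathway. The alternative, aspartase running backwards and feeding aspartate transaminase, needs several times more substrate.

So first, pour four kinds of glucose plate without glutamate. One has the standard 25 mM ammonium sulphate, one adds 74 mM urea to that, one has 134 mM ammonium sulphate, and one combines 134 mM with the urea. Expect the combination to be the most productive.

Second, spread roughly ten million washed cells on each and wait at least eight days at 37°C. Pick colonies throughout. Mutants lacking AnsR, the aspartase repressor, tend to show by about day three. Latecomers can carry amplifications, so look at sequencing depth. Add glucose if you keep them on LB, because any that have lost fumarase will struggle otherwise.

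Third, if nothing appears, push the substrate towards the wild type's limit before trying more cells or serial evolution, and attach the concentrations to any negative claim. Please don't multiply two mutation frequencies and declare the task hopeless. With enough ammonium, one mutation can be enough to get started.

Fourth, rebuild the mutations individually and together, and plot growth rate from zero to about 300 mM ammonium alongside the wild type. Your finished strain might grow on standard medium, but that doesn't show you could have selected it there.

Fifth, delete aspartase from the parent and rerun the successful selection. If the colonies vanish, they needed that route under those conditions.

Extra ammonium may also let the parent divide a little and acquire mutations on the plate, although that is an inference. Osmotic effects could contribute too, which you can test with an osmotically matched control. In another species, treat these amounts as first guesses.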